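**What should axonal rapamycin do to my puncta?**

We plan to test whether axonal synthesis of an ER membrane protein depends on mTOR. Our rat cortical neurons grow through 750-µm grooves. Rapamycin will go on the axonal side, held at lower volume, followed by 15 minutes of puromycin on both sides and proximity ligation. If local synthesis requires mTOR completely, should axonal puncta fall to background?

**Best answer**

Most people would worry about rapamycin seeping to the cell bodies, but your volume difference opposes that.

Look instead at the tag, which is attached in two connected places and read in one. A lasting tag can turn up far from where it started. In PET cell tracking, radioactive metal released by dying cells settles in bone, suggesting that cells have gone there.

Your untreated cell bodies will keep making tagged protein, and some probably reaches the axons. Expect a possible residue, which you could mistake for mTOR-independent local synthesis.

Somatic puromycin alone can produce axonal puncta over your distance within your pulse, although the route is unknown and the amount needs measuring for each target. So put puromycin only on the lower-volume axonal side, with and without rapamycin, and check that cell bodies remain unlabelled. Measure the opposite crossover in sister chambers labelled only on the somatic side, with the volumes reversed. Judge rapamycin's effect against axons pretreated with a translation inhibitor.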